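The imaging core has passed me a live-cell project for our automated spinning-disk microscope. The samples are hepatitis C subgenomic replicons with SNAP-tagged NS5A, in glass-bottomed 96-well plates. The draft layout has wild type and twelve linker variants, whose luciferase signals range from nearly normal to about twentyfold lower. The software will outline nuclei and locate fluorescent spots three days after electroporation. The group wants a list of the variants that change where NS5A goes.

With this layout, the software could flag variants simply because they replicate less. The most valuable addition is a set of unrelated weak replicons, perhaps domain II mutants, with preferably two at each level of impairment. Switching to plasmids would not settle things, since either outcome there would still need checking during replication.

I will use sister plates to calculate each construct's 72-hour luciferase over its four-hour value, relative to wild type, and to confirm that matched constructs have similar NS5A levels. I also need polymerase-dead wells for background and evidence that tagging leaves replication unchanged.

The software should sample positive cells randomly and report spot counts separately from shortest distances to the nuclear outline. I will summarize per cell and compare independent runs. Wells mixing separately electroporated CLIP-tagged wild type and SNAP-tagged variants will test for confluence effects.

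A variant makes my list if it shifts while its matched controls resemble wild type. Shared shifts stay unresolved. Results elsewhere are mixed, so I will check the controls on a pilot plate first.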